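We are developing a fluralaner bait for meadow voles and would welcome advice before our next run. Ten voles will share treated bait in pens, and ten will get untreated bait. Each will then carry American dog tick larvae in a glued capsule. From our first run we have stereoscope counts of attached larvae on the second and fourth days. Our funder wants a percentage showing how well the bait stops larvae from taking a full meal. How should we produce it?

The usual shortcut is to subtract the later attached count from the earlier one, but it tends to make a systemic drug look too good. Many feeders escape notice, killed larvae remain anchored, and late attachers hide departures. Counting only swelling larvae does not help, since some shrivel and die in place. Your first run therefore describes net detachment and leaves completed feeding unmeasured. Build the next around the fed larvae that fall from each vole.

1. Put 40 larvae on every vole, running treated and control animals together.
2. Move each vole to its own wire cage above a water moat. Search twice daily from the day of infestation through day 4, and keep going while any live larva is feeding. Record replete and flat larvae separately.
3. Find the mean replete count per control vole (C) and per treated vole (T), including zeros. Your percentage is 100 × (C − T) / C.
4. Keep each vole's replete larvae in a labeled, humid vial for about eight weeks. Recalculate using nymphs per vole to include losses before molting.
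5. Treat voles as the replicates and say how many produced any replete larvae. One animal that ate little bait can be the source of every survivor.
6. Measure plasma fluralaner in all treated voles, because pen feeding hides individual intake. Set concentrations against replete counts to locate the protective level.
7. Confirm that each control produced replete larvae. Compare the share of applied larvae accounted for in both groups, as uneven losses can distort the percentage. Use the stereoscope only to support a finding of death while attached.

Evidence on the size of the shortcut's error is limited and may not carry over to your species, so do not adjust your old numbers. You can gauge it by scoring the new run both ways. Tell your funder that field efficacy will need its own test.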